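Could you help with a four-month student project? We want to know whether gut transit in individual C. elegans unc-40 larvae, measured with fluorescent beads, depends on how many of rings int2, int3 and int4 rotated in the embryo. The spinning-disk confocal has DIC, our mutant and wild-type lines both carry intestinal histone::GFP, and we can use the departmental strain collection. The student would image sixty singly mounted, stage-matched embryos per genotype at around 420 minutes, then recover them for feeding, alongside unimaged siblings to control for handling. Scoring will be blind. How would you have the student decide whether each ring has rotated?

With histone::GFP already in both lines, my first thought is to join each ring's two nuclei in a z-stack and measure that line's angle against the body axes. Embryos lie differently on the pad, but DIC landmarks let me correct for that. Mounting and illumination are shared across genotypes, the siblings cover handling, and blinding covers the scorer's expectations.

What bothers me is whether a nuclear angle means the same thing in both strains. Rotation involves cells moving around the lumen and changing their contacts with neighbours. UNC-40 helps cells polarize and migrate, so the mutant could also differ in cell shape, packing or nuclear position. A displaced nucleus could make an unrotated ring look rotated, while a cell could advance around the lumen with little nuclear movement. Abnormal packing could even lead the student to pair nuclei from different rings. I don't know how often this would happen, but histone images alone couldn't tell me, and DIC is unlikely to resolve those deep boundaries reliably. On a scale of zero to three, one miscalled ring is a large error.

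An intestinal membrane marker would show the contacts directly. If the collection has one, crossing it in should take a few weeks, during which the student can practise mounting, recovery and bead feeding. Even ordering one should fit within four months.

The genotypes might also differ in rotation timing despite matching in body stage. At 420 minutes, a late ring could look like a failed one, yet be in place before the larva feeds.

I would cross a membrane marker, preferably red, into both lines and call each ring rotated when its cell boundaries and neighbour contacts have shifted around the lumen from the original left-right arrangement, using nuclei only to help identify cells. Before the main series, I would reimage about ten pilot animals per genotype at hatching. If the calls hold, keep 420 minutes. If rings catch up, score the main series at hatching, before feeding.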